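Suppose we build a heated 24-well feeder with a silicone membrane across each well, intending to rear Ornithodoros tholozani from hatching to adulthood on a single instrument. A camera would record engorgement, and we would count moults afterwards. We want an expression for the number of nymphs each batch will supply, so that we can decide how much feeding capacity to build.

Start with L larvae. If a fraction f engorge, and a fraction m of those survive and moult, the number of nymphs is N = L × f × m. Extra wells raise L, but when f is small, most larvae are wasted however well they survive.

Hands-on experience is that these larvae feed poorly through membranes. The assumed step is that your silicone would share this difficulty, keeping f low.

It follows that the larval meal should use a route already known to produce nymphs. Larvae of this species engorge and moult after overnight immersion in blood, with no film to cross. Place five in 100 µL of heparinized bovine blood in a 1.5 mL conical tube at 35°C overnight, then wash three times with phosphate-buffered saline and dry them.

Mean mortality is below 10%, but that does not make f × m equal to 0.9, or prove immersion better. Estimate the yield y as moults divided by larvae exposed in a few tubes, giving L = N/y. Immerse that many larvae, and size the instrument for nymphs and adults only.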